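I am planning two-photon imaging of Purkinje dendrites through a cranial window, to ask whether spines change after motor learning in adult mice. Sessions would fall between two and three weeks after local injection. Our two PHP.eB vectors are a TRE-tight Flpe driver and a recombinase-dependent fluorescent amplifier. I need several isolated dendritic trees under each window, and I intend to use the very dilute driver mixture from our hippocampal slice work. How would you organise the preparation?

Settle the cerebellar driver dose before you implant windows in the training cohort. Purkinje cells label sparsely at a driver:amplifier ratio near 1:30, which contains some 30–300 times as much driver as the 1:10,000–1:1,000 suited to CA1. Viewing them in a living animal does not alter that. With your hippocampal mixture, you risk having a clear window with hardly a labelled dendrite beneath it.

First, check your titres. These volume ratios assume 1.85 × 10^13 vg/ml of driver and 1.33 × 10^13 vg/ml of amplifier, so correct for any difference.

Second, obtain a constitutive infection marker in a colour your microscope can separate from the amplifier's. It shows whether an empty field was infected at all.

Third, make 1:30 from 3 µl of neat amplifier, 1 µl of driver diluted 1 in 10, and 1 µl of marker diluted 1 in 2. Make 1:300 and 1:3,000 by substituting driver diluted 1 in 100 and 1 in 1,000. Leave everything else alone, so that differences can be attributed to the driver.

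Fourth, deliver 250 nl into the intended imaging site in pilot mice. Keep to local injection, because these vectors label almost nothing by the retro-orbital route, even at 1:3.

Fifth, at three weeks, count fluorescent Purkinje cells as a fraction of those carrying the marker, and check that neighbouring trees can be told apart. Expect crowding near the injection centre. At 1:30 some interneurons also light up, although granule cells do not, so trace each candidate dendrite back to its soma.

Finally, position the window over the zone where trees separate. If you later extend imaging beyond three weeks, repeat the titration for that interval.

Make 1:30 your leading candidate, allowing that a different dose could suit the window better, and train the cohort with whichever mixture leaves several isolated trees in view.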